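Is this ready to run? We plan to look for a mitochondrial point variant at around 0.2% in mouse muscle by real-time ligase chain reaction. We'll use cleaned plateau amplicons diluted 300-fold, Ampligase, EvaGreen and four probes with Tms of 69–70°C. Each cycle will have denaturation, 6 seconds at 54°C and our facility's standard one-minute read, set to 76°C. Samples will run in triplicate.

The step meant only for watching lasts ten times as long as the step meant for reacting, and the enzyme is present in both. A slow side reaction can become important when given that much time, especially if its products are then copied.

Here the ligase could spend each minute sealing probes that are fleetingly paired with normal mitochondrial sequence or each other. Variant-free controls would come up sooner, and muscle with a little variant could be declared free of it.

With Taq ligase in pooled-DNA assays, the read hold probably supports false ligation even 5–10°C above predicted probe Tms, and an extra ten seconds can roughly triple the lowest frequency you can detect or quantify. For your enzyme and target I can only suspect the same, so run a pilot first. Redesign one probe per strand to melt at 65–67°C. Compare the minute with the shortest dependable read, perhaps 15–30 seconds, using variant standards and about 25 wild-type reactions for each. If the hold matters, shortening it should widen the gap between wild type and your 0.2% standard. Adopt the setting with the lowest limits.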